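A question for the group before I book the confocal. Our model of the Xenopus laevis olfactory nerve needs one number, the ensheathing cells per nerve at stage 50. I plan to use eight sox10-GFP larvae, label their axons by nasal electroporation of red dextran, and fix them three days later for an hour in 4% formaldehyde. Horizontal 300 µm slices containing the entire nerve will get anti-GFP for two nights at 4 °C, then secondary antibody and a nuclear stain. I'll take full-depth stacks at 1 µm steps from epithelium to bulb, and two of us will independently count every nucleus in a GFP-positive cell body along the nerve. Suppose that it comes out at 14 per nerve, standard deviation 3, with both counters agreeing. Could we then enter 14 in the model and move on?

Agreement between your counters tells me the images can be read consistently, so I'm wondering what could affect all eight larvae alike. Steps of 1 µm won't skip nuclei several microns across, and full stacks of the whole nerve avoid sampling corrections. Antibody penetration into 300 µm is worth a thought, but lightly fixed larval tissue, two nights of incubation and some surviving native GFP make it a lesser worry, assuming your usual permeabilisation.

Next I think about what an ensheathing cell goes through before fixation. It is wrapped around axons whose cell bodies receive electric pulses in the nose. If some of those neurons die, it spends the next three days beside degenerating axons, and ensheathing cells respond to that by engulfing debris, changing shape and sometimes dividing or moving. I can't tell whether your pulses do enough damage to change the count, or in which direction. But every animal gets the treatment, so a standard deviation of 3 cannot reveal it, and your model presumably describes an undisturbed nerve. You also shouldn't need dextran to find such a distinct bundle.

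Then, to be counted, that cell has to express the transgene. Sox10 is a sound marker for this lineage, but a reporter need not be detectable in every cell, and both counters would omit the same dark ones. Your nuclear stain can put a limit on this at no extra cost. The olfactory neurons have their cell bodies in the epithelium, so few GFP-negative nuclei along the nerve would leave little room for missed glia. Many would need identifying, since they could also be fibroblasts, immune cells or migrating neurons.

So I'd trust 14 as the number of GFP-positive cells after electroporation, but I'm not yet sure enough to enter it as the normal total. Add unelectroporated stage 50 siblings to the same booking, tracing their nerves by GFP and transmitted light, and tally the GFP-negative nuclei in the stacks. If the siblings also give about 14 and unlabelled nuclei are scarce, enter 14 and move on.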